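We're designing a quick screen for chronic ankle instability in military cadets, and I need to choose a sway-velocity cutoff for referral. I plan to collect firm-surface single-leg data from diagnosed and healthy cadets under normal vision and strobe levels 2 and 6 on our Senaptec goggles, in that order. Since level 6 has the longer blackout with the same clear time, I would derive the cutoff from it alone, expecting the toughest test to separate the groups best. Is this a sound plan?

Not yet, because the cutoff rests on an unchecked choice of level. In this stance and order, level 6 can be no harder than level 2. In chronic ankle instability, level 2 can even produce faster sway and distinguish patients better, though the evidence is thin. You could end up building the screen on the less informative condition.

Level 2 blocks vision 50% of the time at 5 Hz, whereas level 6 blocks it 82.5% of the time at 1.75 Hz. Whether the slower flicker explains the sway pattern isn't established, and practice is a serious alternative.

First pilot both levels in both groups, counterbalanced where safe, with eyes-open and eyes-closed references. Add familiarization if the first level is consistently worse. Keep a count of failed stands, as omitting them may hide your most impaired cadets. Calculate percent change from normal vision, treat level as a category, and test its interaction with group.

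Choose whichever level separates your groups more reliably across both orders. Fix that setting, report its occlusion and frequency, and only then derive the cutoff.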